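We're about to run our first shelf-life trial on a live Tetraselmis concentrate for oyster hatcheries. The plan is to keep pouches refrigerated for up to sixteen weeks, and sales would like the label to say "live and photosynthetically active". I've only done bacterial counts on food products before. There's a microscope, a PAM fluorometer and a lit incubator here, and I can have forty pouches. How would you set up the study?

I'd sacrifice unopened pouches at intervals and make regrowth the main test of "live", with PAM rapid light curves testing "photosynthetically active". Fv/Fm alone can look good after many cells have died or electron transport has stopped, because it shows only the potential efficiency of whatever still fluoresces.

Ideally, use three production batches stored in final packaging at 2 to 4 °C with a logger. Test one pouch per batch at weeks 0, 2, 4, 6, 8, 10, 12, 14 and 16. That takes 27, leaving nine for a warm shipping simulation (48 hours at 15 °C, tested at weeks 2, 8 and 16) and four spares.

At each sampling:

- Mix well and count fixed cells in a haemocytometer. Note motility separately, since stationary cells may be alive.
- Dilute in seawater to a fixed density, allow an hour in dim light, dark-adapt for 15 minutes and read Fv/Fm. Healthy cells give about 0.6 to 0.7.
- On the same sample, run a light curve of nine 20-second steps, reaching a level that saturates fresh cells. Compare the maximum relative electron transport rate (rETRmax) with week 0.
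- Run a most probable number series as for bacteria, using tenfold dilutions in f/2, five tubes each, at 20 °C under light for three weeks.
- Record pH, smell, total bacteria on marine agar and Vibrio on TCBS, which hatcheries will care about.

Set pass criteria beforehand, such as rETRmax above an agreed fraction of week 0, viable counts above your declared minimum and no detectable Vibrio. Label one interval short of the last point at which every batch passes. Pouches that regrow but show no transport support only "live". Rehearse with fresh and heat-killed cells first, so that your baseline is reliable.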